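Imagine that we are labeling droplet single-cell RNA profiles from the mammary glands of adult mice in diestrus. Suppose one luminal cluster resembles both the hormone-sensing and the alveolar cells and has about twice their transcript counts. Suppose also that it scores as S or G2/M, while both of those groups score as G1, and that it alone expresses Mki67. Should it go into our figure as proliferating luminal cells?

Two cells sharing a barcode can contribute only the transcripts they contain. That is why, in mouse mammary droplet data, we suspect doublets when a high-count cluster blends hormone-sensing and alveolar markers and offers nothing of its own. Now look at our example. It has Mki67 and a cell-cycle program, and adding two non-cycling cells together cannot supply either. Dividing luminal cells are also rich in RNA, which accounts for the counts. A cluster with its own markers stays, so we put this one in the figure as proliferating luminal cells.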